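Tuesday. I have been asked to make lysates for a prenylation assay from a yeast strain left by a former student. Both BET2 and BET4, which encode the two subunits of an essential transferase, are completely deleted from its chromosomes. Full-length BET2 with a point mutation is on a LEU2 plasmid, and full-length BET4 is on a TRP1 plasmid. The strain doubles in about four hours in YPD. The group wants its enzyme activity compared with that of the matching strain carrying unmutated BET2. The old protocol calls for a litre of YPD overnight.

Before I book the shaker, I should decide whether YPD is acceptable. I have a slow strain, two plasmids and one essential activity, and I know of an arrangement like this in which rich medium causes trouble.

It happens when the plasmids carry overlapping pieces of a single gene. The shared stretch can let recombination restore the intact gene, after which one plasmid is enough. Those cells outgrow their neighbours, and the lysate looks healthier than it should. With a strain like that, I would select for both markers from plate to harvest and blot for full-length protein.

What do my plasmids actually carry? They hold two different, complete genes. The subunits are separate proteins in normal yeast too, so nothing has been split and nothing can be rejoined. BET4 cannot serve as a template for repairing the BET2 mutation, and the chromosomal BET2 is gone. The backbones may well share sequence, but an exchange there would leave both proteins as they are. A cell that loses either gene stops growing. Viability really does maintain what I want to measure, so I will follow the old protocol.

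Today I will streak the mutant and the control from their frozen stocks onto YPD and incubate them at 30°C. Once colonies are up, I will start three independent 20 mL cultures of each.

For the main cultures, the time needed is the doubling time multiplied by log2(target OD/starting OD). If I inoculate a litre at OD600 0.04 and want 0.64, that is four doublings, or sixteen hours for the mutant. Starting at five in the afternoon gives me a harvest at nine. I will work out the control's inoculum from its own growth rate.

Then I will collect the cells in logarithmic phase, lyse them side by side, measure total protein and compare activity per milligram. I see no reason to change the medium or add a blot for a rejoined product.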